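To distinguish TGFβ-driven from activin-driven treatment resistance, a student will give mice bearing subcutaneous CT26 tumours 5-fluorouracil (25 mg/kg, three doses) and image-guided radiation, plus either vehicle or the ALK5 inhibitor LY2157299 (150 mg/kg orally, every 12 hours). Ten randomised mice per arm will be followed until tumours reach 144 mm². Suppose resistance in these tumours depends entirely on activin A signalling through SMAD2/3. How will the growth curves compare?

I picture a CT26 cell damaged by radiation and 5-fluorouracil. Activin A binds its type II receptors and recruits ALK4, which phosphorylates SMAD2/3 and keeps the cell resistant. ALK5 plays no part, so at first I would expect the inhibitor to do nothing.

Then the oral dose arrives. ALK4's ATP pocket is nearly identical to ALK5's, and LY2157299 inhibits both at broadly similar concentrations. For activin signalling to escape, the drug would need a wide selectivity margin, which it lacks, especially at 150 mg/kg. Within roughly an hour or two, the cell's phosphorylated SMAD2/3 falls.

Could the cell recover between doses? The drug clears quickly, so some signalling probably returns before twelve hours. But TGFβ signalling would recover similarly, and the cell still loses protection for hours twice daily. That should soften the effect without abolishing it.

I therefore expect the curves to separate, with inhibitor-treated tumours growing more slowly and reaching 144 mm² later than vehicle controls. That is also what TGFβ-driven resistance would give, so the student could credit the wrong ligand. To distinguish them, I would compare a TGFβ-neutralising antibody with an activin A-neutralising antibody. Only the latter should sensitise these tumours.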